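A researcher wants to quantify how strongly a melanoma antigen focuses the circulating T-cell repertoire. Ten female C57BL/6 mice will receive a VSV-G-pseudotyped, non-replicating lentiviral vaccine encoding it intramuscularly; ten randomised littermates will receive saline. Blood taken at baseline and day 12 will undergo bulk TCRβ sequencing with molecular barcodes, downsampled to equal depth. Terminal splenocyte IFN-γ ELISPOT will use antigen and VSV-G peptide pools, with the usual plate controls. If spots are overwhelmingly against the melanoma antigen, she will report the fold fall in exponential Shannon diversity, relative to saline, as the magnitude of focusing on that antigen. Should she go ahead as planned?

The quantity wanted is the loss of diversity caused by recognition of the melanoma antigen. The quantity measured is the loss caused by the whole injection, so the task is to decide whether anything separates the two.

Start with measurement. Amplification bias and unequal sampling can both distort exponential Shannon diversity, but barcodes and downsampling largely deal with them, while baseline bleeds and randomised littermates cover starting differences. Timing is also reasonable. Day 12 should fall near the height of the response, well after any early interferon-driven movement of lymphocytes out of the blood. Spleen and blood will differ in clone frequencies, although circulating effectors should be represented in both.

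Next, list what the vaccinated mice encounter that the saline mice do not. VSV-G is one foreign protein, and she tests for it. However, each particle also carries a few thousand copies of Gag, along with Pol products, and preparations commonly contain producer-cell and serum proteins. The vector need not replicate for these to be presented, because dendritic cells can process the incoming material for both CD4 and CD8 cells. Clones expanding against any of them would lower diversity, and bulk TCRβ sequences would not reveal their specificity.

Now ask whether the ELISPOT closes that gap. It detects only responses to the peptides supplied, so overwhelming melanoma spots would show dominance over VSV-G alone. A large Gag response could sit unseen behind exactly that result. Adding a Gag pool would still leave other proteins untested, and spot ratios cannot be converted into shares of a nonlinear diversity index. The encoded antigen may truly dominate, but overstatement is a substantial risk, and I am confident this design cannot exclude it.

She should therefore add a randomised arm of ten mice given the same vector without an expressed antigen, prepared identically and matched for particle dose by p24. She should report the baseline-adjusted fold fall relative to that arm as the focusing attributable to encoding the antigen.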